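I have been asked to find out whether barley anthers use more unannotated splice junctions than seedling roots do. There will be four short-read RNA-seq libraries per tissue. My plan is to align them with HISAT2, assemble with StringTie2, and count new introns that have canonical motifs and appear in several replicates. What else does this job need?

I should run EASTR on one sample per tissue before assembling, screening junctions by flanking similarity and genomic copy number. In human cortex, maize and Arabidopsis, HISAT2 and STAR report false introns between nearby similar repeats, and these can be canonical, recurrent and even annotated. The burden is uneven: in cortex, the suspect share is five to eight times higher after rRNA depletion than after poly(A) selection. For barley, I will inspect the flags. If repeat-bridging junctions could sway my comparison, I will filter every library and recount. If they are negligible, I will assemble as planned.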